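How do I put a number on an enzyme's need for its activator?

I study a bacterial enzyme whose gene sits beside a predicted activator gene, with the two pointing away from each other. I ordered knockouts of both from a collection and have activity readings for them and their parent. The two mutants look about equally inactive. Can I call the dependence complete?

Best answer: Most people would compare the activator mutant with the parent and add replicates to be safe. However, collection deletions follow the gene boundaries accepted when they were designed, and they can cut into a neighbor. If yours removed the enzyme's promoter or first codons, every replicate would suggest complete dependence, even with no regulation at all.

Find the construction primers and match their homology arms to the parent genome. The DNA between the arms is gone. If there are no records, sequence across both ends of the cassette. Then inspect the current annotation on both strands for lost coding sequence, ribosome binding sites, promoters and regulator binding sites.

If the target or its control region was hit, you effectively have a double mutant, and excising the cassette will not repair it. Make a smaller deletion within the activator gene and verify its junctions. Then calculate (parent − new mutant) / (parent − enzyme knockout), provided that other enzymes contribute equally in all three. Your conclusion may survive, but it needs a strain with an intact target.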